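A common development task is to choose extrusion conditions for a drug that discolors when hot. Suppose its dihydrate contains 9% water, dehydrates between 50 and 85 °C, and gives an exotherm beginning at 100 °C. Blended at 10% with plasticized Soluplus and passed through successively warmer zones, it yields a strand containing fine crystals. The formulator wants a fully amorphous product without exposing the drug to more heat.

Such crystals can form inside the barrel. Water loss disorders the drug, but the surrounding polymer is still too stiff to take it up, so the drug recrystallizes. The remedy is to have the melt ready before dehydration begins.

Pass polymer and plasticizer alone through two hot kneading blocks. Set the drug port and everything downstream near 70 °C, and measure the melt, which may run 5–10 °C hotter. Use enough plasticizer for roughly 1,000–10,000 Pa·s, allowing no credit for released water.

Feed the fully hydrated drug separately, immediately ahead of a 90° kneading block followed by long-pitch conveying elements. For a dry throughput of 6 g/min, the hydrate rate is 6 × 0.10 / (1 − 0.09), or 0.66 g/min.

Because experience extends to only one drug and carrier, confirm the advantage by processing anhydrous drug identically and viewing both strands under polarized light. Address remaining crystals first with earlier, stronger kneading or lower loading. Moisture, dissolution and shelf life need separate tests.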